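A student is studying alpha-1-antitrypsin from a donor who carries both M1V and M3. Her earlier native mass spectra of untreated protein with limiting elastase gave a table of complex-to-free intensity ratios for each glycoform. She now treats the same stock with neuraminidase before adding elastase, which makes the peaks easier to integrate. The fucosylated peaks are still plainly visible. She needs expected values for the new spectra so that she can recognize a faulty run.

**Can she reuse her table, given that the fucose is still there?**

No. It would overpredict the relative binding of fucosylated M1V and make good runs look faulty. Core fucose appears to act by positioning the sialylated glycan tips near the reactive center loop. That mechanism is inferred, but the advantage does vanish on desialylation.

**How should she set new expectations?**

She should assay untreated and digested aliquots at one substoichiometric elastase dose, in at least three independent experiments. For peaks 146 Da apart, she calculates R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated). A pair shares one reference when F and its uncertainty lie within her tolerance around one. Desialylated M1V should qualify, while sialylated M1V needs separate references. If F stays high after digestion, she should look for residual sialic acid and overlapping adducts.

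**Can she pool the variants?**

No. M3, only 14 Da lighter, lacks the fucose effect even when sialylated, so pooling would dilute the M1V effect. Each variant needs its own digestion check.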